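In the developing wing of a fruit fly, patches of slow-growing Minute cells cover less ground in males than in females, for reasons unknown. If larvae are not sexed, a treatment group that happens to contain more females can appear to have been rescued.

The activity of a DNA replication origin is often read by PCR at one nearby point on a peak of newly made strands. A deletion can pull that point toward the summit, making the origin seem stronger. Both comparisons go wrong because the groups differ in which part was measured.

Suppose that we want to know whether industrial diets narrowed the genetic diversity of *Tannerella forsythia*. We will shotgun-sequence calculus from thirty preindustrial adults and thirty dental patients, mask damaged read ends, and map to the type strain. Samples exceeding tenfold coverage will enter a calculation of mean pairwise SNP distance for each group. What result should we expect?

Admission to these groups depends only on mapping, which also admits close relatives. Wherever such hidden categories occur in unequal proportions, the statistic partly measures the proportions. Species here corresponds to sex in the flies, and a change of species moves the measurement as the deletion does, without any change in the intended subject. If the older group is more mixed, many of its pairs will span a species boundary. It will look more diverse, and diet will be blamed for a bottleneck that may never have occurred.

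That outcome is likely because of a particular fact about calculus. Ancient samples often contain *Candidatus* Tannerella abscondita, which maps to *T. forsythia* but lacks prtH and forsylisin, and so passes for an early, less virulent lineage. Before counting SNPs, assemble and bin each sample de novo. Cluster the genomes with others from the whole genus at 95% average nucleotide identity, and check the clusters against a marker-gene tree. Then choose a reference for each species, set mixed samples aside, and compare diversity between periods within *T. forsythia*.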